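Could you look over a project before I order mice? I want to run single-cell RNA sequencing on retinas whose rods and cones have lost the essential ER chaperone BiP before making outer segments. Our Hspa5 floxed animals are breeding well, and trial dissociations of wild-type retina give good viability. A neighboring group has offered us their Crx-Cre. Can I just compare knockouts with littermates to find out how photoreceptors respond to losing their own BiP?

Ask your neighbors which construct they have. You need BAC-Crx-Cre, the 219-kb bacterial artificial chromosome transgene. If theirs is the 12-kb promoter line, decline it, because it also recombines in the retinal pigment epithelium (RPE) and brain.

Removing a housekeeping gene with that line can throw the outer nuclear layer into whorls and leave pups stunted and dying. Your expression differences would then mix direct effects with responses to damaged RPE and general illness. Selecting rod clusters afterward cannot separate them. With the BAC driver, the same deletion can leave growth and layering intact while still preventing outer segment formation.

I would proceed in this order.

1. Confirm the construct with whoever supplies the mice.
2. Breed it to a tdTomato reporter and examine intact eye sections, since dissection discards the RPE. Photoreceptors should glow and RPE should not. Look at bipolar cells, which also express Crx, before treating them as unaffected bystanders.
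3. Breed Cre-positive flox/+ to flox/flox. Barring linkage, knockouts and Cre-negative flox/flox controls each make up a quarter of the offspring.
4. Demonstrate BiP loss by immunostaining. Other neurons can keep a whole-retina blot looking normal.
5. Sequence at postnatal day 9. Use fellow eyes to assess layering and, by electron microscopy, basal bodies, cilia, and early discs.
6. Take electroretinograms from siblings around day 15 and sections around day 17, as few photoreceptors may survive longer. Expect the traces to say nothing about driver specificity.

Should you find whorls, runts, or misaligned teeth, hold the libraries and test other tissues for recombination. Thriving heterozygotes do not exclude it. If knockouts look normal, ask whether a related chaperone compensates.

The case for this driver is limited to one gene pair, and nobody should treat RPE deletion as the proven cause of whorls. Your reporter sections and fellow eyes are how you check it for BiP.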